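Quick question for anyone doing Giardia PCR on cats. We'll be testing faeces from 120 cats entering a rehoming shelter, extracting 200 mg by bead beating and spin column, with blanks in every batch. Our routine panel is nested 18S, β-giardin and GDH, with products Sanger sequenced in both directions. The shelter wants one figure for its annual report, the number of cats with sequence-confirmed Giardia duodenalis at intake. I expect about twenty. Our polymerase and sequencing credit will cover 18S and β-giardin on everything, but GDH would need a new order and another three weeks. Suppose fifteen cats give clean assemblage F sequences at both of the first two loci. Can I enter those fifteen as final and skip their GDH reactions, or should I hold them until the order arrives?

We should ask what a GDH result could do to those fifteen entries. If it gave assemblage F, nothing would change. If it failed, we would put that down to a single-copy target amplifying less reliably, and still have two sequences. If it gave another assemblage, we might suspect a mixed infection, but the cat would still count once as Giardia duodenalis. That would matter for a study of zoonotic risk, but the shelter has asked only for a species count.

Could the first two results both be wrong? Bead beating releases DNA from everything in the faeces, and nested primers can amplify the wrong target, but clean reads in both directions at two loci settle the identity. The short 18S fragment separates assemblages less well, but β-giardin covers that. Faecal inhibitors carried through the column cause false negatives, which cannot undo these positives. Nested PCR does invite contamination, but we already have blanks in every batch to monitor it, and GDH on a contaminated extract would simply repeat the error. Assemblage F is also what we expect in cats, which argues against DNA merely passing through from prey or food.

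GDH might still add a case among the cats that were negative or unresolved at the first two loci, but that has no bearing on these fifteen. Nor is fifteen suspicious against an expectation of twenty, since that gap is within ordinary sampling variation for 120 cats.

With the planned blanks reading negative, we can be very confident in these calls. Enter the fifteen as final and skip their GDH reactions.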